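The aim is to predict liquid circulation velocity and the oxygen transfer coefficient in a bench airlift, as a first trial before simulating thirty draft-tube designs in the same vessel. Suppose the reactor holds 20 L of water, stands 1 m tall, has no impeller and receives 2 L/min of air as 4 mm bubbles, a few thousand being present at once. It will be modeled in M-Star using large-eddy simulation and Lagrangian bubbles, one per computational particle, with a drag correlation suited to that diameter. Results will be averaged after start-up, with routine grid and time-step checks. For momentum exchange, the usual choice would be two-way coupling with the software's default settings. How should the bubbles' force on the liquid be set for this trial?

With no impeller, the bubbles supply all of your circulation, so their force has to reach the liquid, and one-way coupling is excluded however dilute they are. Your air flow makes about 1,000 bubbles per second. A few seconds of residence gives the few thousand you describe, or roughly 0.1 L of gas and 0.5% holdup. That amounts to about 1 N of buoyancy driving the loop.

It could matter whether the coupling passes on the reaction to the interfacial forces or applies buoyancy through the local gas fraction. However, a 4 mm bubble slipping at about 0.23 m/s adjusts its speed within a few tens of milliseconds, even allowing for added mass. For nearly all of its rise, drag therefore balances buoyancy, and either formulation should deliver essentially the same force. They differ mainly near the sparger and in sharp turns, which account for little of the driving force in a vessel 1 m tall.

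Your particles each represent one bubble, so there is no artificial concentration of force into parcels. At this holdup, displaced liquid and crowding should also have little effect on the mean flow, and averaging after start-up removes the initial transient.

The coupling does have a side effect, because each bubble accelerates the same liquid from which its slip is calculated. Its force of about 0.3 mN, spread over a width of 1 cm, induces around 0.01 to 0.02 m/s, which is minor. Concentrated within a bubble diameter, it could induce a sizable fraction of the slip velocity, making bubbles rise too fast and lowering both holdup and oxygen transfer. That error grows as the force is deposited into smaller cells, so your planned grid checks should expose it as drift in the results. It gives you no reason to change the coupling in advance.

Use two-way coupling with the default settings. Since I can't confirm exactly which forces your version returns to the liquid, and nothing else drives this flow, check once in the trial output that the mean upward force from the bubbles equals the weight of water they displace before you run the thirty designs.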